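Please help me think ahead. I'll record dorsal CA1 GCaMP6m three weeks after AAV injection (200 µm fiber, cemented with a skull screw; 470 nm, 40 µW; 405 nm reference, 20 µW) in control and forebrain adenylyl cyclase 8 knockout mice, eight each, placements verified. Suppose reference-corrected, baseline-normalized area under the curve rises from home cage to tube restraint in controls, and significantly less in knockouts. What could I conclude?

The 405 nm reference is the key detail, because restraint brings struggling, cable bending and circulatory changes that can alter fluorescence without calcium. GCaMP is nearly calcium-insensitive at that wavelength, so movement appears in both channels and is largely removed by your correction. A cemented, screw-anchored fiber also leaves little room for displacement. Hemoglobin absorbs the two wavelengths differently, so blood effects cancel less perfectly, but the residual is usually small beside a well-expressed GCaMP signal. Both genotypes undergo the same restraint, and that residual would have to be both large and genotype-dependent to produce your result. Nothing here suggests that.

You could therefore conclude that restraint increases population calcium activity in dorsal CA1, and that forebrain adenylyl cyclase 8 is needed for the full response. Report the genotype-by-condition interaction and its confidence interval, using equal recording windows and the mouse as the unit. Since the knockout spans the forebrain, the enzyme could be acting within CA1 or in the circuits that drive it.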